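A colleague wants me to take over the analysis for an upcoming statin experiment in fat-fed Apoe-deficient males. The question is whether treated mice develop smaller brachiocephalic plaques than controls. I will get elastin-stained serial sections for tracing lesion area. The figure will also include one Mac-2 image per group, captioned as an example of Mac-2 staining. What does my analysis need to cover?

Tracing the same boundaries in every animal matters most. With the group labels hidden, I'll outline the plaque between the lumen and the internal elastic lamina at matched positions along the artery. I'll average the sections within each mouse and compare the groups with the mouse as the unit.

Seeing a statin next to Mac-2 does make me pause. That marker misses many CD68-positive plaque cells, and pravastatin shrinks the missed population in mice. If we were comparing macrophage content, Mac-2 alone could distort the treatment effect. I would then need a CD68 co-stain, with CD68 content and the Mac-2-positive fraction given separately.

But our endpoint is lesion size, and its outline comes from the elastin sections. A cell lies inside that outline whether or not it carries Mac-2, and whatever the reason it might lack it. The two pictures contribute no numbers, and their caption claims only what was stained.

No extra staining is needed. I'll run the area comparison as planned and keep the illustrations.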